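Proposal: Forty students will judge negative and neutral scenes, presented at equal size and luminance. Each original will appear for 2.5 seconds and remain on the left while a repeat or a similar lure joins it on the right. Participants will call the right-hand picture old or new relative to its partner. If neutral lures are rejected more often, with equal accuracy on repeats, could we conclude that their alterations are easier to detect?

Review: Dimmer negative pictures would be the obvious objection, but luminance is equated. I paused longer over the rejection rate, since a score that can rise for an unrelated reason flatters whichever group supplies more of that reason. In cell extracts, for instance, nucleic acids raise a fluorescence signal meant to report protein binding, probably by thickening the liquid. In memory tests, "new" can likewise mean that the original never came to mind, so a poorly retrieved category can seem well discriminated.

That route requires an original that has to be retrieved, and yours is still on the screen. Retrieval failure cannot be earning these rejections. Keep the two responses and compare the categories as planned. The supposed result would show that the alterations in your neutral pictures are easier to see.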